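An analyst would expect an hour in strong sulfuric acid to dissolve any cellulose powder. Some coarse grades partly survive, probably because acid seeps in slowly, and their glucose reads low. Milling and longer swelling recover more.

A cell biologist may likewise detect no lipid transfer across a fine-pored insert, although unfiltered donor medium transmits it. The membrane possibly retains large carriers. The mechanisms differ, but in both cases restricted passage can be mistaken for scarcity.

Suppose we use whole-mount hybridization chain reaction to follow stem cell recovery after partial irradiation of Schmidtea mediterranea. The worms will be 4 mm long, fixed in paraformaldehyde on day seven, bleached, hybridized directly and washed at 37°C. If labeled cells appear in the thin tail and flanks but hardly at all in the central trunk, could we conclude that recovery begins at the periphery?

The trunk is our coarse grain, and its outer tissue, like the insert, lies between sender and receiver. Weak labeling there could create that pattern even with uniform recovery, so the conclusion would be unsafe. We can't mill the worm or bypass its tissue without losing positions, so prepare it as follows.

1. After bleaching, incubate in DEEP-Clear S1 for 30 minutes at 37°C. This markedly improves deep labeling and cell brightness, possibly by opening up the tissue.
2. Leave out proteinase K. It mainly improves penetration and offers nothing once S1 is used.
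3. Wash out probes at about 23°C, roughly tripling the signal. Check specificity in worms fully depleted of stem cells.
4. Mount in 80% glycerol. Scale S4 abolishes the signal.
5. Trust an empty center only if unirradiated worms show bright cells at that depth.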